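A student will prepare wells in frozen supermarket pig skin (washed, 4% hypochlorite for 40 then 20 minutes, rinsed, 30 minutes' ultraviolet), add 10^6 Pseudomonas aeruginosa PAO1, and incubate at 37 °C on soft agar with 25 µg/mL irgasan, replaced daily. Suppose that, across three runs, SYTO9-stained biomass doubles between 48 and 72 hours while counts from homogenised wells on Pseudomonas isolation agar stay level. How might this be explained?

Let's write down what each measurement sees. SYTO9 binds nucleic acid in live cells, dead cells and the extracellular matrix. The plates count only units that can still form a colony. We could treat one as a proxy for the other if stain per viable cell stayed constant, but in an ageing biofilm it usually doesn't. If division roughly balances death, counts stay level while corpses and released DNA accumulate.

Could we instead be watching skin organisms that stain but don't grow on the selective plates? They would have to survive an hour in strong hypochlorite, then ultraviolet, then grow with irgasan supplied daily and a million PAO1 competing against them. To explain the doubling, they would need to add as much biomass in one day as the whole established biofilm. A few survivors in follicles are possible, but growth on that scale is unlikely. Pig DNA also stains, although the tissue makes no more of it, so it should mostly be a steady background.

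We should also ask whether the plates recover the same fraction on both days. Older biofilm can be harder to disperse, and a clump gives only one colony. Stressed cells may also plate less well on selective agar. A twofold drop in recovery would be enough, and that is plausible, so it could contribute. A look at the homogenate under the microscope and parallel non-selective plates would check this.

Our likeliest reading is that the culturable PAO1 population has plateaued by 48 hours while the biofilm keeps accumulating extracellular DNA and dead or non-culturable cells. The two results are compatible, and we should report more stained biomass without claiming more live bacteria. A propidium iodide counterstain and a DNase-treated well would help show what the extra material is.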